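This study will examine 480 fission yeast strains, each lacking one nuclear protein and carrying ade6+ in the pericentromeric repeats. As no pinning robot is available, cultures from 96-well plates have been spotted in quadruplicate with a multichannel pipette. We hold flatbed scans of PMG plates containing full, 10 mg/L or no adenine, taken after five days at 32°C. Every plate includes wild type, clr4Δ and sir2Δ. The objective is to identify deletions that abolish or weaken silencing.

A quick ranking from palest to reddest would get the severe mutants right, then fill the remaining places with pink strains, of which relatively few are likely to be silencing mutants. Moderate growth without adenine is the better guide to partial defects, so selection will proceed as follows.

1. We will confirm that sir2Δ outgrows wild type on the adenine-free scans, and flag strains that are sick on full adenine.
2. We will grade adenine-free spots as strong, intermediate, slightly above wild type or wild type.
3. All strong and intermediate growers will advance. Pigment will neither disqualify a strain nor earn it a place.
4. Support for this rule is narrow and comes from pinned colonies, so we will calculate the share of known silencing genes in each growth and colour grade. We will admit the third growth grade if known genes still appear there. Any automated colour score will need its own comparison.
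5. Hits will undergo deletion PCR and centromeric RT-qPCR, with a threshold of twice the wild-type level. Negatives will be retested with ura4+ at the same site to expose adenine-specific artefacts.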